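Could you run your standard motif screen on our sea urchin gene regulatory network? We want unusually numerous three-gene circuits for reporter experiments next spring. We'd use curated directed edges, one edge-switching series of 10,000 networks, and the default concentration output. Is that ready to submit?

Your comparison networks would all come from one batch, and members of a batch can agree much better than separate batches do. Rabbit cohorts given the same vaccine, for example, can differ in antibody potency, for reasons unknown.

With edge switching we do know a reason: each network is built from the last. The series may cover too narrow a range, exaggerating significance and committing your spring to an ordinary circuit.

Even 10,000 networks can give a different verdict next time, so please request four chains with separate seeds. We'll compare their distributions, and add switches before and between samples if they conflict. Please also specify counts as primary, because concentration measures a share of a changing subgraph total and can disagree with them. Then order reporters only for circuits whose excess holds in all four chains.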